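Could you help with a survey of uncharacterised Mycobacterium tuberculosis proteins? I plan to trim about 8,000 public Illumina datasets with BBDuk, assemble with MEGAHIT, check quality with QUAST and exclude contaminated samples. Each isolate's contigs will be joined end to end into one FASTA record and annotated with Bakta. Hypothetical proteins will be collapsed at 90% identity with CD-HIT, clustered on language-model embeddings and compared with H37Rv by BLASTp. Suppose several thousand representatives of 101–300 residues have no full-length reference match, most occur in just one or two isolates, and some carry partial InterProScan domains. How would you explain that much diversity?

Let's follow one gene from reads to final count. Contaminant DNA could supply foreign proteins, but we exclude the affected samples. MEGAHIT could build unsupported sequence, but that should be uncommon in well-covered, clonal isolates. It will, however, routinely break contigs at PE/PPE genes, IS6110 and coverage gaps, leaving pieces of genes at the ends.

Now we join those ends. Bakta cannot see the boundaries, so a reading frame runs into an unrelated contig until it meets a stop, which can take a while at 65% GC. We have made a chimera, perhaps carrying half a real domain. At roughly 100 joins per isolate, we have 800,000 opportunities, and 1% would yield thousands of proteins. Contig order and breakpoints vary, so CD-HIT collapses the real proteins while leaving chimeras as near-singletons with no full-length H37Rv match.

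We should therefore read most of this diversity as junction artefacts, especially as M. tuberculosis acquires almost no foreign genes. Let's map the candidates onto the join coordinates, then reannotate with contigs as separate FASTA records, set aside partial genes and recluster. Most candidates should disappear. Survivors lying within contigs, with continuous read support, deserve comparison against other lineages.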